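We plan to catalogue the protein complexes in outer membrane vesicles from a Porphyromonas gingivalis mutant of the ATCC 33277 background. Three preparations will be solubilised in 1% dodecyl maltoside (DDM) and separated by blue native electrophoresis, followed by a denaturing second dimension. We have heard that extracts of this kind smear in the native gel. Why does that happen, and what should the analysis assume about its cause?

Most people would first add dye and load the extract as it is. That leaves most proteins unresolved, so even an abundant complex may fail to give the aligned spots that identify its members.

The cause is unsettled. Washing on an ultrafilter considerably improves resolution in this background, possibly because it removes excess lipid. However, a wash could also act by altering the ratio of detergent to dye, or by removing salts and small proteins. A sharper lane cannot distinguish these explanations.

The procedure does not depend on the answer. For each preparation, we will mix 200 µl of cold extract with 1.8 ml of native sample buffer containing 0.5% DDM, then return it to 200 µl on a 100 kDa ultrafilter, spinning cold at about 3,000 × g. We will remeasure protein, check the filtrate for proteins of interest and add Coomassie G-250 just before loading.

All three preparations will receive one wash, and the report will describe excess lipid only as a possible cause of smearing.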